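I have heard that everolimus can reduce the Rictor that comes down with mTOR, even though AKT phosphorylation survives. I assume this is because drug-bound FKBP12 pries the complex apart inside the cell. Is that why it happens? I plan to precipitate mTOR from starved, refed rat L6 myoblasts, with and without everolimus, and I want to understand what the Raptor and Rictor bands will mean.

In starved, refed 3T3 fibroblasts lysed in digitonin, two hours of 40 nM everolimus lowers recovery of both partners and spares phospho-AKT S473. The reason is unsettled. FKBP12 may disrupt the complexes, or they may stay intact in cells and become harder to recover after lysis. The AKT inhibitor AZD5363 also lowers Rictor recovery without recruiting FKBP12.

The calculation follows from how a band arises. Its intensity is proportional to the mTOR captured, M, times the fraction still carrying that partner, f. Dividing Raptor by Rictor cancels M but leaves f(Raptor) / f(Rictor), so any Rictor loss conceals Raptor loss. Dividing by precipitated mTOR isolates f, and dividing again by vehicle cancels the antibody response factors:

Relative recovery = (partner / precipitated mTOR) with drug ÷ (partner / precipitated mTOR) with vehicle.

Kinase activity appears nowhere in this expression, so read signaling from phospho-S6 and phospho-AKT S473 in the inputs.

The drop is not established in L6 cells, but use the formula for both partners anyway. To interpret Rictor, run about four matched drug and vehicle pairs. If it falls consistently, report reduced recoverable association. If it holds, report no detectable change in your myoblasts.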